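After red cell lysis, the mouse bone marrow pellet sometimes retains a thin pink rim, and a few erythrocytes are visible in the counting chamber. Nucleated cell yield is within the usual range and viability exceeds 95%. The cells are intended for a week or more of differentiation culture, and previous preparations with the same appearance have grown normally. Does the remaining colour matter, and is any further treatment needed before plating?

No, the pink rim does not matter, and you can plate the cells without further treatment. A few erythrocytes commonly survive lysis, and it takes very little haemoglobin to colour a pellet. Your normal yield, high viability and previous successful cultures all indicate a good preparation.

Mature red cells cannot divide, and over a week they break down, are cleared by phagocytes or are diluted by feeding. A second lysis would add another spin and expose the progenitors to more ammonium chloride for no useful gain.

Just make sure the erythrocytes stay out of your count, since including them would leave you seeding too thinly. They are smaller and smoother than most marrow cells and have no nucleus. If they are hard to distinguish, count an aliquot in Türk's solution, or use acridine orange and propidium iodide on a fluorescence counter. Then seed at your usual density of viable nucleated cells.

I would only repeat the lysis if a future pellet were red throughout and erythrocytes crowded the chamber enough to prevent counting. In that case, loosen the pellet fully, give it about a minute in 1 mL of ACK buffer at room temperature, and wash promptly with 10 mL of medium.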